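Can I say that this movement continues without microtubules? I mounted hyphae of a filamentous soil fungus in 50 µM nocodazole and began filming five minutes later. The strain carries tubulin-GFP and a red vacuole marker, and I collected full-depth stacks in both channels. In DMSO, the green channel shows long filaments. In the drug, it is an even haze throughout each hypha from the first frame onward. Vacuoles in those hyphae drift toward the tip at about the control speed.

Yes, you can. Continued movement misleads when bundles outlast the drug, as they can in freshly mounted Podospora, which needs about 350 µM for immediate clearance. Experience differs between labs, so the thing to check is tubulin in the cells being scored. Your stacks already do that, and they show the filaments gone while the vacuoles move. You have no reason to raise the dose. Compare speeds over whole recordings, show both channels, and report that the drift persists without detectable microtubules under these conditions.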